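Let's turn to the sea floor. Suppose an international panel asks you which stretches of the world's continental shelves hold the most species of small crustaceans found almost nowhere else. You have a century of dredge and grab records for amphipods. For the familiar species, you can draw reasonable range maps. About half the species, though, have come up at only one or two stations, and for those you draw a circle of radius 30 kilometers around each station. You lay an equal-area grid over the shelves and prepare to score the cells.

The conventional score is one over range area, added across species. Think about what that does to an animal dredged once. Its circle covers about 2,800 square kilometers, so it gets thirty-five times the vote of an animal spread over a hundred thousand. Do we know it is rarer? We know only that a ship stopped there. Do this for half the fauna, and your hotspots trace the cruises.

So keep every species, but divide one by the area plus a constant, and make the constant big. Start at sixty thousand square kilometers, some twenty times your circle. That is the part to remember. Anything near the size of the circle does too little, because the animal's real range may be vastly larger. With sixty thousand, thirty-five votes shrink to two and a half, and very widespread species still count for little.

Now total each cell and color the top tenth of the shelf area. Do it six times, using zero, five thousand, fifteen thousand, thirty thousand, sixty thousand and a hundred and twenty thousand. You need big jumps, since maps made with similar small constants can all be wrong together. Watch the dots around the stations. Stop at the lowest value where most have faded and the small centers we have good evidence for remain. Go too far and you are just counting species. Tell the panel which centers hinge on your choice.

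I should warn you that sixty thousand is a judgment borrowed from mapping land insects, untested against true ranges. Amphipods brood their young, and poor dispersers may need less, so do look at all six maps.

Last, put smoothed record density beside your result. To estimate how much effort still matters, have a random forest predict log rarity from that density, ocean climate, seabed elevation, biogeographic realm and the rarity of a better-known group, perhaps fishes. Tune it with spatial cross-validation, then predict as though every cell had the maximum density. Some centers may fall away. Where new ones emerge, you have a reason to send a ship.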